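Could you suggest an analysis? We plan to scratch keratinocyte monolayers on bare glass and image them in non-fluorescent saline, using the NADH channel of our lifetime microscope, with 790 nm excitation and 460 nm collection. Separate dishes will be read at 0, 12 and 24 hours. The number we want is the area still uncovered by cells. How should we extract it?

Your channel collects light from more than one substance, which causes trouble whenever the total is credited to just one. Cytometrists see this when a glowing drug makes cells appear to express a green reporter. In keratinocytes, keratin contributes strongly from about 780 nm, and its 1.5 ns decay masquerades as bound NADH, depressing the free-to-bound ratio.

For that to mislead you, though, your answer would have to depend on which molecule emitted. You only need to know where the cells are, and keratin marks a cell just as NADH does. Keep 790 nm. Sum each pixel's photons into an intensity image, threshold against the empty glass, fill the small holes left by dark nuclei, and measure the gap, using one rule for every dish.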